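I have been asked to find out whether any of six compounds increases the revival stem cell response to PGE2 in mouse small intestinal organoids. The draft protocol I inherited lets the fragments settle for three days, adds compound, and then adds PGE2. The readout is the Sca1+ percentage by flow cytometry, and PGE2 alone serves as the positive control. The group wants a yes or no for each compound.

Those three settling days worry me. YAP, which drives the revival state, switches on by itself for roughly the first 72 hours and then fades. If a compound only keeps YAP going, I would be adding it when there is little left to sustain. My positive control would give no warning, because PGE2 still induces Sca1 in older cultures.

So I will plate on Day 0, give compound or vehicle on Day 1, refresh with or without 500 nM PGE2 on Day 2, and count Sca1+ live cells on Day 3. Controls of the same age will account for the passaging background. For each biological replicate, I will calculate (combination − PGE2 alone) − (compound alone − vehicle) and look for consistently positive values.

I also need evidence that the schedule can reveal an enhancer, so I will include 500 µM melatonin. The case for early dosing rests on that one compound, so I will stain untreated wells for nuclear YAP daily through Day 4 and compare early and late starts for anything important. Nothing gets a "no" from late dosing alone.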